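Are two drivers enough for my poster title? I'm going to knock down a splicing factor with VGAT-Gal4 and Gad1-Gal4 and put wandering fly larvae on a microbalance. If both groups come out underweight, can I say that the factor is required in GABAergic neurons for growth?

No. At third instar, the characterised lines label different, only partly GABA-positive populations, and only VGAT-Gal4 covers the growth-regulating insulin-producing cells (IPCs). Your two phenotypes could come from different neurons.

Test Ilp2-Gal4 knockdown even if insulin readouts seem fine, with and without Ilp2-lexA::VP16 plus lexAOP-Gal80 to block RNAi in IPCs. That block is also worth trying with your VGAT line if it labels them. Stain for your factor to verify protection. Recovered weight implicates IPCs for that driver.

Until you've pinned the effect on GABA-positive cells, write "required in Gad1-Gal4-expressing cells".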